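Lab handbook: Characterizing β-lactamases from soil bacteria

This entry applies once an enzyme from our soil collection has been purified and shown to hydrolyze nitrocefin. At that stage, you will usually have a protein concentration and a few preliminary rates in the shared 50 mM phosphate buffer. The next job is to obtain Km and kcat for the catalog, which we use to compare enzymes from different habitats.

1. Start in 10 mM HEPES with 150 mM NaCl, because phosphate can compete with substrate. For KPC-2 (Ki about 7 mM), 50 mM inflates Km severalfold despite excellent fits.
2. Test every new enzyme in both buffers, since sensitivity varies. TEM-1 barely responds to phosphate, whereas both buffers inhibit CTX-M-14.
3. Record saturation curves from 10 to 100 mM buffer at fixed pH, matching ionic strength with NaCl because salt also alters rates.
4. If Km increases at constant kcat, fit Km,app = Km(1 + [buffer]/Ki). Work well below Ki so the catalog reflects the enzyme itself.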